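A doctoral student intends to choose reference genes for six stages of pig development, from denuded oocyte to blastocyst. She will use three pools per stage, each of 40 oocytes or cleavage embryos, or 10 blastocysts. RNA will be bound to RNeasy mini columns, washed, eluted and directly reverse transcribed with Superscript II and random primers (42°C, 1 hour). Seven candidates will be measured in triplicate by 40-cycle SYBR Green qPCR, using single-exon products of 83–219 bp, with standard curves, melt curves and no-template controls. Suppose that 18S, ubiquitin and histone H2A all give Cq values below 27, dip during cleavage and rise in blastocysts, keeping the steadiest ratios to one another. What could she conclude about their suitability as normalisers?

Silica columns retain some genomic DNA, and no DNase step is described. Single-exon primers would amplify that DNA with the same melt curve as cDNA, and no-template controls would not reveal it. The amount available is small, however. Ten blastocysts contain roughly 500 to 1,000 cells, or a few thousand copies of a single-copy locus at most. Divided among at least 21 reactions, that is around 100 copies each even with complete carryover, and the column removes most of it. A Cq below 27 typically represents roughly a thousand copies or more. Histone and ubiquitin gene families narrow that margin but are unlikely to close it after purification, while ribosomal RNA vastly outnumbers its genes. DNA also increases during cleavage, when these signals fall. A no-reverse-transcriptase blastocyst control would document the contribution, but DNA is an unlikely explanation for the pattern.

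The shared dip and rise might also suggest unstable references. It fits the expected loss of maternal RNA followed by embryonic transcription and growth, and a normaliser should follow the amount of RNA in the sample. Column extraction and random priming suit this comparison because they include 18S and do not depend on poly(A) tail length, which changes markedly in early embryos. Agreement among three genes with different functions is unlikely to reflect one narrowly shared regulatory pathway.

She can reasonably conclude that 18S, ubiquitin and H2A are the most suitable of the seven candidates under these conditions and use their geometric mean, diluting the cDNA for 18S as needed to stay within its standard curve. Normalised results will describe expression relative to that reference RNA pool. They will not represent copies per embryo, and any comparison of raw quantities must allow for pools of 10 blastocysts against 40 at earlier stages.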